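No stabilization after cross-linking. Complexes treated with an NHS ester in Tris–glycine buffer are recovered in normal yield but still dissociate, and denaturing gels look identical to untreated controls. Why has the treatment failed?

The buffer has almost certainly quenched the cross-linker. Tris and glycine both carry primary amines and vastly outnumber the lysines on your protein, so they consume the NHS ester. That explains both the normal recovery and the unchanged gel.

Move the sample into 20–50 mM HEPES or phosphate at pH 7.5–8.0, keeping the salt and cofactors it needs. Use a desalting column for soluble complexes, or two or three washes for membranes. Avoid ammonium salts and aminocaproic acid too.

Dissolve the reagent in dry DMSO just before use, or in water if it is sulfonated. With protein at about 1 mg/mL, try 0.25, 0.5, 1 and 2 mM for 30 minutes at room temperature or two hours on ice. Only then add Tris to 20–50 mM and quench for 15 minutes. On a denaturing gel, monomers should fade as larger species appear. Omit reducing agent if the linker is disulfide-cleavable, as DSP is, because reduction erases the evidence. Choose the lowest dose that preserves the complex without aggregation.

If nothing shifts, suspect hydrolyzed reagent and open a new vial, warming it first to prevent condensation. If that cross-links a known oligomer such as aldolase but not your complex, try a longer spacer or 0.05–0.1% glutaraldehyde for five minutes.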